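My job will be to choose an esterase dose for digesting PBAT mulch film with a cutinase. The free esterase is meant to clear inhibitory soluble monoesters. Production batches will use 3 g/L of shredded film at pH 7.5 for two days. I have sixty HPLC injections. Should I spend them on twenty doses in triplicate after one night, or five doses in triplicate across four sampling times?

The first design lets a short test stand in for a long process. That works if rankings hold still, but they needn't when an additive can obstruct immediately and has useful work only later. Overnight, monoesters may still be scarce, so I might map the esterase's drawbacks in fine detail and recommend too little for production.

I know that in PET digestion a free MHET hydrolase can cut 24-hour conversion even at low doses, although the product is purer, and that a middle dose can come out best near 48 hours. Results differ among labs, and PBAT is another polymer, so I need to find out whether it happens here.

I'll take the second design, with cutinase fixed and esterase at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. At 12, 24, 36 and 48 hours I'll compare summed products with the esterase-free control, and I'll pick the dose from the 48-hour values.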